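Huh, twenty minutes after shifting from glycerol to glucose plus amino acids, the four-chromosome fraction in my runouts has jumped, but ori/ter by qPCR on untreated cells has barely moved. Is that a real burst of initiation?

Possibly, but I wouldn't call it a burst yet. New initiations raise origin copy number immediately, so a large burst should show in ori/ter by twenty minutes. My first suspicion is initiation slipping through after drug addition, since freshly upshifted cells may respond differently to the block.

Division could also explain it. Runouts count origins per cell, so delayed division, or more cells caught before separating, increases the four-chromosome fraction without changing ori/ter. Doublets do the same, and a quick look under the microscope will reveal those.

Before repeating anything, check whether your qPCR could see the expected change. Going from 20% to 50% four-chromosome cells, with the rest at two, raises mean origins by only 25%. That is about a third of a cycle, so a modest real increase could easily hide in the noise.

Next time, sample every ten minutes for an hour alongside an unshifted control. Take untreated aliquots for cell counts, DNA histograms and qPCR, and compare runouts at your usual and doubled initiation inhibitor dose, such as 150 and 300 µg/mL fresh rifampicin. A jump that shrinks at the higher dose points to escape, while stalled cell counts point to delayed division. If origins per mL accelerate in untreated samples, the extra initiation is real. Use digital PCR or sequencing-based marker frequency if qPCR remains too noisy.

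If your runouts use chloramphenicol, it can stop initiation later than rifampicin, moving cells from two chromosomes to four even with translation fully blocked. This may not hold in your conditions, so check by splitting shifted and unshifted samples between the two drugs, each with cephalexin.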